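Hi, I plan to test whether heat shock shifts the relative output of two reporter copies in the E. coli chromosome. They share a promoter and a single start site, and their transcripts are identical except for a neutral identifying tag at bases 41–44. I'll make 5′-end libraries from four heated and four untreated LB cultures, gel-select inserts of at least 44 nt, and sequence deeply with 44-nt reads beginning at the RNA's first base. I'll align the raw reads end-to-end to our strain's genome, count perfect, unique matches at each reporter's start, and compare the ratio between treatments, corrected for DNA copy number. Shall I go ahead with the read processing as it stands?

The two transcripts differ only at bases 41–44, so assignment depends on those bases being read and retained. A 44-nt read beginning at the first transcribed base covers all four. There is no spare length, but the shared, single start site fixes the tag's position, and aligning raw reads end-to-end prevents it from being trimmed or soft-clipped.

Adapter read-through would spoil a perfect match, but it requires an insert shorter than 44 nt. Gel selection removes most of these, and any that slip through lack a complete tag and are discarded. Multimapping is similarly harmless. Although the copies share 40 of 44 bases, an error-free read matches only its own copy perfectly, which is the stated counting criterion.

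Sequencing error deserves an estimate because the tag occupies the final cycles. At typical rates of 0.1–0.5% per base, about 80–96% of reads are perfect, leaving ample depth. Even at a pessimistic 1% per tag base, only about 4% of reads are lost through tag errors. Misassignment requires one tag to turn exactly into the other, which would affect roughly 0.3% of reads if they differed at just one position, and vanishingly few if they differ at all four. Any steady preference for one tag in ligation, amplification or base calling multiplies the ratio equally in both treatments and cancels.

Counting noise is also small, since 10,000 reads per copy give about 1.4% uncertainty in the ratio, and four cultures per treatment capture the biological variation. Heat shock can alter replication enough to shift the relative dosage of distant loci by tens of percent in LB, which could rival a real response, but the planned DNA copy-number correction already addresses this.

The risk that this processing creates or hides a meaningful shift is therefore very small, and it should go ahead as it stands.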